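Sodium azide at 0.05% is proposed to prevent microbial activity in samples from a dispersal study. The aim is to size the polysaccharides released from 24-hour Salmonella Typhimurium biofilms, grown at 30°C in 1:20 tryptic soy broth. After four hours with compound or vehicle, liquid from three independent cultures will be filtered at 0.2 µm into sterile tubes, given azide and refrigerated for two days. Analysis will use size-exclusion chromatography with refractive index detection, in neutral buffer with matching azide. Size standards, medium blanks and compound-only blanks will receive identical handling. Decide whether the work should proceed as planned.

Whatever the biofilm sheds over four hours first enters a liquid that also contains broth components and compound or vehicle. Refractive index detection responds to all of these, but the broth is dilute, small molecules should elute late, and the medium and compound-only blanks will show where their signals fall. The vehicle cultures account for what the biofilm sheds unprompted.

At the filter, cells and matrix fragments stay behind, including insoluble cellulose bound up with curli. That would matter for measuring total matrix loss. For sizing by chromatography, however, the relevant material is the soluble fraction, and those particles could not go onto the column in any case.

Azide arrives only after filtration. Had it met living biofilm, I would worry that respiratory poisoning might alter dispersal or make cells leak, but by then the cells are gone. At 0.05% it is an ordinary preservative, and I see no reason for it to cleave or cross-link polysaccharides in a cold, roughly neutral solution.

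During the two days of storage, the chains could be eaten, cut or aggregated. Filtration, sterile tubes, azide and refrigeration together make microbial consumption very unlikely. Free hydrolases could pass the filter and would generally tolerate azide, so slow cleavage remains a risk. Still, the cold slows it, no cells remain to supply more enzyme, and nothing described points to substantial activity against the soluble polymers. Precipitation or gelling also seems unlikely at the low concentrations expected here. Neither possibility is strong enough for me to ask for a separate stability experiment, and heating as a safeguard could itself alter the material.

Finally, the sample reaches the column and detector. Azide could produce a refractive index disturbance, but the running buffer matches it, and any remaining mismatch should appear with the salts, away from the polymers. Identically handled standards give a consistent scale of apparent size, while three independent cultures show how much the profiles vary.

The work should proceed as planned.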